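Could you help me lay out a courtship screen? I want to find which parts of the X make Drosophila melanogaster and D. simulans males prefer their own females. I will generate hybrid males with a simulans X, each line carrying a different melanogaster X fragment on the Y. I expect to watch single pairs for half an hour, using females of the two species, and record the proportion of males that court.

A quick screen could wrongly conclude that no fragment affects preference. These males can have a shifted preference and still reject melanogaster females, so shifted and ordinary lines both score zero.

First pilot fragment-free hybrids and a few carrier lines with melanogaster, F1 and simulans females on the same days. Make the F1 from melanogaster LHM × simulans Lhr, and use LHM as the melanogaster target. Keep melanogaster females if they draw appreciable courtship. If neither they nor the F1 females draw any, the pilot is inconclusive and needs more lines.

If males reject melanogaster but sometimes court F1 females, screen with F1 and simulans females. Verify that hybrids with a whole melanogaster X favor F1 females and that fragment-free hybrids favor simulans.

Then compare the two courtship fractions within each line, correcting for multiple tests. Carriers court simulans females less than half as often as fragment-free males on average, so comparisons against that control can flag ordinary lines. Pursue lines that favor F1 females, and confirm them with independent, overlapping fragments before naming a region.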